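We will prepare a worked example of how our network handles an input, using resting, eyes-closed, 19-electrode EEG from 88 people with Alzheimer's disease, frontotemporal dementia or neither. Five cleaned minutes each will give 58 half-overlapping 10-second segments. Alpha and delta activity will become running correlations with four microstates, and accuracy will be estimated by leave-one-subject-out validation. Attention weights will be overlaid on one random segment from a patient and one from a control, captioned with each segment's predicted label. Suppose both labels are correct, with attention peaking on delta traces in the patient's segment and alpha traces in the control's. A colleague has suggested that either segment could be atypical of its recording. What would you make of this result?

Someone resting with closed eyes for five minutes does not hold one brain state. Alpha waxes and wanes, attention wanders, and drowsiness can bring slower rhythms, so your colleague is right that ten seconds might be unusual. That would matter if the figure claimed to summarize a person or a diagnosis. Yours shows how the network handles one input, and the traces, weights and predicted label all belong to those same ten seconds. Even a drowsy segment would be a valid example, while accuracy rests separately on the leave-one-subject-out results.

A reader might also take the peaks to mean more delta or alpha power. Your traces are running correlations with microstates, however, and attention shows where the network places weight without proving what caused its decision. A sentence in the caption covers this.

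I would use the figure as planned. It shows two correctly classified segments, with the network weighting delta-related features in the patient's and alpha-related features in the control's, which is compatible with the familiar EEG slowing in dementia. State that the segments were chosen at random, and take each from the model that held that person out. You would need to pool attention across segments and people only to claim that the pattern is general.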